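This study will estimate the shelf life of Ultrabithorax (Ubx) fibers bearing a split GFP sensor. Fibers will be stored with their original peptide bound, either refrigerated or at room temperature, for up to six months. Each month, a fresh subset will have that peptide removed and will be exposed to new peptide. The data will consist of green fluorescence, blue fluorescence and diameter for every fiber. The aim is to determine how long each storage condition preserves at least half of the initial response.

**Main requirement.** Lost response can be attributed to storage only if preparation leaves the binding pocket open. After low-salt stripping, negative residues surrounding the pocket appear to attach to positive Ubx, making even new fibers look expired. We will therefore use 1.0–1.25 M NaCl for both stripping and refolding. Using 0.5 M would fail to restore binding, whereas 1.5 M would bury the response in background.

**Preparation.** Fibers will contain 10% fusion and 90% plain Ubx and measure 10–20 µm, to reduce residual fluorescence. They will pass through four 10-minute baths, each based on 50 mM Tris and 50 mM NaH2PO4.

| Bath | pH | NaCl | Additions |
|---|---|---|---|
| 1 | 2.0 | 1.25 M | 0.1% SDS, 100 mM 2-mercaptoethanol |
| 2 | 8.75 | 0.3 M, intentionally | None |
| 3 | 7.5 | 1.25 M | 0.1% CHAPS, 10 mM 2-mercaptoethanol, 10 mM imidazole |
| 4 | 7.5 | 1.25 M | 0.1% CHAPS, 10 mM 2-mercaptoethanol, 20 mM imidazole |

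Half will receive 120 µM peptide overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. The remainder will receive buffer alone.

**Pilot.** Because supporting evidence is sparse and the mechanism is inferred, we will first vary the high-salt baths from 0.5 to 1.5 M in 0.25 M increments. The concentration giving the largest peptide-to-buffer ratio will be fixed for all months. Darkness in both arms will prompt more salt. Brightness in both will prompt reductions in salt, diameter or fusion content.

**Calculation.** Green intensity will be normalized to diameter and blue dityrosine fluorescence, then to untreated fibers. Response will be the peptide mean minus the buffer mean, and shelf life will be the time at which it falls below half its starting value. Each fiber will be used once, and conclusions will apply only to this high peptide concentration.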